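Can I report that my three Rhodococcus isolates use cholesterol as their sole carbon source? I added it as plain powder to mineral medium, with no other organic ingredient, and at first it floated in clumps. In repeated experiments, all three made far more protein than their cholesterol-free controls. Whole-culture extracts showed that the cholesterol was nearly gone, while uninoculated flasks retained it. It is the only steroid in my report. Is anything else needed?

Go ahead and report sole-carbon use, stating that the cholesterol was supplied as powder. Delivery becomes a concern when a culture is negative, because a capable strain may need a particular carrier for a particular steroid. In that case you would try no carrier, methyl-β-cyclodextrin and tyloxapol before scoring it. All three of your isolates already show reproducible net growth together with removal, so you have no negative that could be false. One working delivery condition is enough, and extra flasks with carriers would not change your conclusion.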